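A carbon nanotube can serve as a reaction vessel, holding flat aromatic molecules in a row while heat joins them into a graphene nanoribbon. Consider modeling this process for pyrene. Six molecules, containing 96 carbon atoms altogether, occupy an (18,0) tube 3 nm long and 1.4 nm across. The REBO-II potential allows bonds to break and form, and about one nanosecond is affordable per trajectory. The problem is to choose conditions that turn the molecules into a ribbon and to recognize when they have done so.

Hydrogen plays two opposing roles in this system. It must leave before neighboring molecules can join, yet it must be present along the finished edges, or the sheet tends to close on itself. The standard 4.53 eV C–H bond releases too little, and temperatures beyond 3000 K compromise the vessel. A much weaker bond releases too much, favoring cages and inner tubes. Ribbons occupy a narrow interval at roughly 3.7–4.0 eV.

The isolated bond energy is the well depth of

V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr).

Increasing only the C–H value of β, from 1.4344 to 1.54 Å⁻¹, makes the attraction decay faster and yields about 3.8 eV. Any other modification should be checked against this expression. Because the depth is a difference between competing terms, lowering B by a fifth removes nearly a third of it.

In practice, the tube is made periodic and flexible, and its carbons are coupled to the guest carbons by a Lennard-Jones potential with ε = 0.00284 eV and σ = 3.4 Å. Six pyrenes come close to the recommended 33 carbons per nanometer. All hydrogen is retained to allow recapping. The system is heated at 100 K/ps in the NVT ensemble, with a 0.1 fs step and 0.01 ps damping, kept at 3000 K for 1 ns, and minimized.

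The decisive step is to repeat this calculation across β = 1.50–1.57 at a resolution of 0.01, judging three properties together. A high hexagon count shows that a network has grown. A mean guest distance of around 0.7 Å from the best-fit plane distinguishes a ribbon from a cage. About one bound hydrogen for every three or four carbons indicates capped edges. Lingering hydrogen-rich fragments mean that β should rise, while bare, curved carbon means that it should fall. When fusion fails, a hydrogen-free control that does fuse points to C–H chemistry.

These settings rest on limited evidence from small cells. Readers should test several initial packings and recalibrate for any new diameter, loading, temperature or duration. Having been fitted to a known outcome without catalysts, the model cannot determine true kinetics, mechanisms or the competition between ribbons and inner tubes.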